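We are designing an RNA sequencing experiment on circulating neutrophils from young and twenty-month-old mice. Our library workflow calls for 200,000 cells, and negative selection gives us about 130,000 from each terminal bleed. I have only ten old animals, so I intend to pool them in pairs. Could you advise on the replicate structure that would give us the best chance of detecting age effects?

Before settling for five pools, find out whether each mouse could supply its own library. Your kit is probably discarding neutrophils that have platelets bound to them, a common state in mouse blood that low-speed washing does not reverse. Eliminating platelets beforehand may at least double the harvest, which would give you ten replicates. Avoid boosting counts with AMD3100, since it changes which cells you sequence.

The benefit is uncertain, so begin with spare animals and ethics approval. Inject about 2 µg/g of anti-GPIbα or isotype antibody intravenously, and bleed several hours to a day later. Handle them carefully given the bleeding risk, and look for a platelet decline exceeding 90% by CD41.

Compare the proportion of starting neutrophils recovered, along with purity, viability, CD62L and CD11b. Compare expression profiles too, because platelets contribute RNA of their own.

If recovery improves without activation, treat both ages alike. Use individual mice if yield per mL multiplied by bleed volume reliably exceeds 200,000. Keep untreated pools if native platelet-neutrophil complexes are part of your ageing question.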